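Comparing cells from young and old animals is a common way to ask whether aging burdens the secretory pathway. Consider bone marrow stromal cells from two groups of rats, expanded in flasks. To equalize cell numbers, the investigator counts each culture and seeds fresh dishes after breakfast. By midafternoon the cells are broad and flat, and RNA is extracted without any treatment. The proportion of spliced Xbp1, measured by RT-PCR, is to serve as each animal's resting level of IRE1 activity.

The telling detail is that these cells went from rounded to broad and flat in the hours just before extraction. Such spreading can be accompanied by IRE1 activation. In the mouse line MC3T3-E1, ordinary passaging produces substantial Xbp1 splicing that is greatest at about six hours and back to baseline by 24. Dissociating with EDTA alone does not prevent it. Identical handling is no guarantee of a fair comparison either, because old and young cells may spread differently, and that could pass for a difference in resting stress.

Seed both groups on the same plastic at least a day before extraction, keeping them subconfluent. Calculate the spliced band intensity divided by the sum of the spliced and unspliced intensities.

The effect does not occur in every cell type, and its size in rat stromal cells must be measured. For each age group, sample at 3, 6, 9 and 24 hours and at the planned harvest, in three independent experiments. Compare ages only when both have settled to the level of their own cultures left untouched for about 48 hours.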